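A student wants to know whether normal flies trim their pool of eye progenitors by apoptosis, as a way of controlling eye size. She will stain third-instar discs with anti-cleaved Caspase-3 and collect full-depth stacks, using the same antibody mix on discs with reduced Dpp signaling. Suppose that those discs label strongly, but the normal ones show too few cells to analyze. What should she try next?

A spoiled antibody is most people's first thought, but the same mix labels the Dpp discs. Consider instead how far that success extends. It concerns an event forced on the tissue, whereas the question concerns one that arises unprompted. The two need not be equally easy to see, and an instrument adequate for the first may return almost nothing for the second. Here the error would run toward too little death, and the student might abandon a sound idea about size control. Dissecting more larvae would reproduce the same error.

Which marker might do better cannot be reasoned out, and has to be learned by staining. Anti-cleaved Caspase-3 can leave normal eye discs nearly blank despite detecting induced death, while anti-cleaved Dcp-1 can expose dying progenitors just ahead of the furrow. The evidence is thin and laboratories differ, some finding almost no Dcp-1 signal, so she must check her own normal discs.

She should stain siblings in parallel with the two rabbit antibodies, one per sample, starting Dcp-1 at 1:200 and marking the furrow with phalloidin. On maximum projections, with settings and threshold unchanged across the series, she should calculate the positive fraction of pixels in the anterior eye field. If signal appears, knocking down reaper, hid and grim together with optix-GAL4 should bring it almost to zero if it is specific. If none appears, she should report little detectable apoptosis with either marker and leave the trimming hypothesis open.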